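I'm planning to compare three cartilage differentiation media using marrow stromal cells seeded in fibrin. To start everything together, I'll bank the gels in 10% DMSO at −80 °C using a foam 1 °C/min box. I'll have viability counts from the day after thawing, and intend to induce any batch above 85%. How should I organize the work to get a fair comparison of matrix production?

First follow spare thawed gels for 96 hours beside unfrozen ones, looking for a stable dead fraction, rising cell numbers and accumulating secretion. In some stem cell hydrogels, good next-day viability hides weaker secretion and later death, so check your fibrin.

Also log a dummy vial in the loaded box, as equally rated containers can differ threefold. If −10 to −40 °C takes far less than 30 minutes, split one batch with a slower box. Speed is only a suspected cause, so switch if recovery improves. Once gels recover well, divide each batch among all three media.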